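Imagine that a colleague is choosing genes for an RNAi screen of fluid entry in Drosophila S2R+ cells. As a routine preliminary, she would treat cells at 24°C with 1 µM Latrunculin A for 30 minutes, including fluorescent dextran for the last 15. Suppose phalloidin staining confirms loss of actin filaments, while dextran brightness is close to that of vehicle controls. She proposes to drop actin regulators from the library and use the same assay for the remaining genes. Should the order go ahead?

The order should wait, because this result does not show that entry is independent of actin. Phalloidin confirms that the drug worked, but the dextran reading is entry minus exit. S2R+ cells recycle fluid rapidly, and Latrunculin A inhibits both directions. Entry can fall by more than half while retained dextran brings a longer pulse close to the control. She could be discarding the very genes she wants to find.

She should repeat the preliminary as follows.

1. Add a 1-minute pulse beside the 15-minute one, using a pH-insensitive dextran at 1–2 mg/mL. This is the change that matters most, even though a minute may still include some efflux.
2. Keep total drug exposure at 30 minutes by pretreating for 29 or 15 minutes, with vehicle dishes handled in parallel.
3. Wash cold, fix, subtract an on-ice background, and divide the drug signal by the vehicle signal for each pulse. A low early ratio that rises later reveals a masked entry defect.
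4. If that pattern appears, load fresh cells for 2 hours and chase without probe in drug or vehicle. Fix at increasing times and compare the fractions remaining. This tests for slowed efflux, although newly internalized fluid may leave at another rate. The shorter pretreatment before the long pulse may also explain part of the catch-up.

The screen itself needs the same care. Knockdowns need not behave like latrunculin, but any that slow both entry and exit could be missed at 15 minutes. She should retain the long pulse too, since the opposite pattern occurs: jasplakinolide has little early effect in these cells yet lowers later accumulation. Genes that score only late need checks of retention or delayed effects before being assigned a role in entry.

She should keep the actin regulators in the library, screen at both pulse lengths, and rank entry defects by the 1-minute result.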